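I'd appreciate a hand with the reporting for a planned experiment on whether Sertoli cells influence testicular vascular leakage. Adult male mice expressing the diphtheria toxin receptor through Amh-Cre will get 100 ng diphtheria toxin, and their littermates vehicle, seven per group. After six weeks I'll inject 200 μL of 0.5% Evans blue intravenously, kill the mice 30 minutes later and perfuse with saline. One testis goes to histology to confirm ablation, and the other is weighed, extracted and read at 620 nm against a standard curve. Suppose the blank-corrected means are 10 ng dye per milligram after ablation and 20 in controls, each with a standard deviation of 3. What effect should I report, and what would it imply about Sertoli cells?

Report 50% less dye per milligram after ablation, a decrease of 10 ng/mg (95% confidence interval about 6.5 to 13.5). This suggests that Sertoli cells, directly or through the cells they support, help sustain normal albumin passage into the testis.

Ablated testes will be much lighter because their germ cells die, so could the denominator explain the result? It pushes the other way. Albumin-bound dye collects mainly in the interstitium, and losing largely dye-free tubule mass would raise the value per milligram if total leakage stayed constant. The fall per testis will therefore exceed 50%, so include weights and total dye. Call the effect reduced extravasation, which encompasses both vascular supply and wall permeability.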